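In short ECGs from conscious, restrained mice, the mouse line can decide whether you see heart rate variability fall after myocardial infarction. In homozygous MerCreMer mice on a C57BL/6 background, permanent coronary ligation leaves SDRR (the standard deviation of RR intervals) and RMSSD (the root mean square of successive differences) little changed. Their heterozygous C57BL/6 × 129/Sv hybrids start three to four times higher and fall roughly 60–80% below unoperated controls at about 3–28 days, a drop that includes any effect of surgery itself. Defaulting to C57BL/6 can therefore cost you a whole cohort for a null result. Results differ between labs, however, so check this in your own setup.

The baseline gap occurs in both sexes and in transgene-free mice, and it comes at least partly from autonomic input. High sympathetic and low vagal tone may mask the effect of infarction in restrained C57BL/6 mice. Alternatively, hybrids may simply get sicker, since their left ventricles dilate more and they die more often despite similar infarct sizes. Choose a strain by its response to infarction, because high baseline variability alone does not guarantee a fall.

C57BL/6 remains suitable for measuring reduced ejection fraction, intrinsic slowing in isolated infarcted hearts, or the RMSSD response to combined autonomic blockade. Habituation and telemetry are not established ways to reveal a fall in variability in this strain, so run the same check if you use either, or if you study reperfusion or transgene-free mice.

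One workable schedule is to record ten-minute ECGs on days 3, 7, 14 and 28. Skip day 1, when heart rate is slowed and the effects of surgery and buprenorphine are mixed with those of infarction. Include shams. With hybrids, expect to lose about half of the infarcted animals, and allow two to 2.5 mice per survivor needed.

Before committing to a full cohort, compare SDRR and RMSSD between your own infarcted and sham C57BL/6 mice, using existing recordings or ten-minute ECGs on day 7. Keep that strain if variability clearly falls. If it does not, despite confirmed infarcts and adequate numbers, the first thing to try is a pilot of infarcted and sham C57BL/6 × 129 F1 hybrids. Run the main experiment in the strain that shows a clear fall against shams, with acceptable survival, under your recording conditions.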